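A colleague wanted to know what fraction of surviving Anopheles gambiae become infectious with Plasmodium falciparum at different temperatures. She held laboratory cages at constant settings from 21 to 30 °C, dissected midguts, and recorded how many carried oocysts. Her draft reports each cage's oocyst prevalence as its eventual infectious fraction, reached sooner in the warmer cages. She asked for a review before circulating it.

The hottest estimates need correcting, because heat keeps destroying infections after oocysts establish. Nearly all oocyst-positive mosquitoes develop gland sporozoites at moderate temperatures, but that share collapses above 28 °C, to roughly one in seven at 30 °C. Faster development does not recover the losses. She should dissect glands until prevalence levels off, then divide that plateau by oocyst prevalence to estimate conversion at each temperature. The draft should report establishment, conversion and speed separately. Evidence for the exact loss at 30 °C is thin, so her own dissections matter.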